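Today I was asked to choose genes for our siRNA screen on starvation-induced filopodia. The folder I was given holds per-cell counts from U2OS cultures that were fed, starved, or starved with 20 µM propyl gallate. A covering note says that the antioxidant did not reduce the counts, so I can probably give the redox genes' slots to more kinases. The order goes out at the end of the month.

I can't cut those genes yet. Propyl gallate can boost this response, probably by dismutating superoxide into extracellular H₂O₂, so I might discard the very pathway we want. Before ordering, I'll starve cells for two hours with and without 60 µg/mL catalase, treat fed cells with 0.2 mM H₂O₂, and see whether catalase removes any propyl gallate boost. If catalase blocks induction and peroxide mimics it, the NADPH oxidases get slots. Their role is only inferred, which the screen can test. If catalase fails, intracellular redox candidates still deserve consideration.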